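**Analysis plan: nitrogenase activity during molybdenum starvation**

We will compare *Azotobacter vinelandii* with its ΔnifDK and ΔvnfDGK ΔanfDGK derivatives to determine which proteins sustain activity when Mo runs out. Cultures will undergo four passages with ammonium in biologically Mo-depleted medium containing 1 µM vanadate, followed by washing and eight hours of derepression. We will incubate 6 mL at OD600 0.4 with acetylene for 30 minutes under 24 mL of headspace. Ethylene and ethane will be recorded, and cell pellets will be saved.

A hasty report would call an active double mutant contaminated, or take its ethane as proof of alternative nitrogenase proteins. This strain can instead equal its parent because it accumulates NifDK, plausibly loaded with FeV-co.

Our prediction for both strains is therefore 1.5–2 nmol ethylene/min/mL at OD600 1, with ethane near 0.6% of ethylene. Standards will bracket 110–150 ppm ethylene and extend down to 0.3 ppm ethane. Because the supporting evidence is narrow, a pilot will confirm these ranges.

Rates will be calculated as blank-corrected ppm × headspace mL / (25 × OD600 × culture mL × minutes). Only cell-free vials will define background. Ethane will be reported as absent only where a 0.3% fraction was detectable.

We will attribute mutant activity to NifDK if PCR confirms the deletions and immunoblots show NifDK without VnfK or VnfG. To estimate the rate that residual Mo could support, we will multiply pellet Mo, measured by ICP-MS in pmol per mL at OD600 1, by 0.2.

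We will draw no conclusion about cofactor identity or N₂ fixation from these gases.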